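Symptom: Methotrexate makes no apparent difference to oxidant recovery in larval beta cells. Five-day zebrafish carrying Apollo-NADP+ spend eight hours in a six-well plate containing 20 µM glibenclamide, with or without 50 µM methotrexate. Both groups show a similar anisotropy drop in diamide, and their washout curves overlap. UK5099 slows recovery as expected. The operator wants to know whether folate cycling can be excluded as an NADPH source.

Likely cause: Continuous methotrexate can produce a false negative. It may inhibit NAD kinase, preventing formation of the additional NADP+ that folate cycling would reduce. This explanation remains inferred until NADP pools are measured.

Remedy: Leave glibenclamide on for eight hours and introduce 50 µM methotrexate or vehicle at hour seven. Record five minutes of baseline, five of diamide and ten of washout. Calculate anisotropy at 20 minutes minus anisotropy at 5 minutes, without forcing fits back to baseline. Expect a more negative value with late methotrexate, although half-time barely changes.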